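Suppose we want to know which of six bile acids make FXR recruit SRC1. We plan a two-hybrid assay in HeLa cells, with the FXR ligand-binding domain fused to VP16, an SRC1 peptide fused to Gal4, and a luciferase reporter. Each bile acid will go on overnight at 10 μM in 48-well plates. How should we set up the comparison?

In these cells, weaker agonists such as chenodeoxycholic acid give an SRC1 signal at this dose only when you also transfect FXR's partner, RXR. Gal4 takes care of DNA binding, so RXR is easy to forget, and working ligands then look dead. Run vehicle, obeticholic acid and your bile acids with and without unfused RXR, side by side at equal total DNA. Include empty VP16 plus RXR to check that responses depend on FXR. If such responses emerge, compare all six at one RXR dose, and call the result recruitment in the presence of RXR.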